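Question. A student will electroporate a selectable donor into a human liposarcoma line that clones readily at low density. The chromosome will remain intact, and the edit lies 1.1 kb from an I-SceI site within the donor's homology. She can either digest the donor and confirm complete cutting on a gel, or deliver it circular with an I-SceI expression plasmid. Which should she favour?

Model answer. Failure of isolated cells to grow under selection is a common concern, but this line clones readily.

Both routes create the same break, on opposite sides of the delivery step. Making a reactive intermediate in advance allows inspection, but exposes it to loss before use. For linear DNA, that loss is probably degradation. Her gel would certify what enters the cuvette, while the nucleus might receive too little to yield an edited clone.

She should provisionally favour the circle. In electroporated fibrosarcoma cells, intracellular cleavage gives almost triple the stable colonies and better targeting. Since other cells can benefit from linearization, she needs a pilot.

She should compare 10 micrograms of circular donor plus 13 micrograms of nuclear I-SceI plasmid with digested and undigested donor, each made up to 23 micrograms with empty vector, and correct counts for plating efficiency. She should keep the 1.1 kb spacing, because edits nearer the cut appear more easily lost.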